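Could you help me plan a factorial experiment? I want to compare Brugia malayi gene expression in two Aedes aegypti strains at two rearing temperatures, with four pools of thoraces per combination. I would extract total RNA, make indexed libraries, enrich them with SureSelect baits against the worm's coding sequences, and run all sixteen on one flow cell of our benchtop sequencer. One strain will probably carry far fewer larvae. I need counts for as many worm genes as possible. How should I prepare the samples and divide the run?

Plan on selecting poly(A) RNA before you make the libraries. When B. malayi is captured straight from mosquito total RNA, abundant rRNA comes through despite the coding baits. Equal coding counts then take roughly two to six times more sequencing, and on a flow cell of fixed capacity you can lose weakly expressed genes. Poly(A) selection removes nearly all of that rRNA.

Results differ between labs, so settle the preparation on one pool before committing all sixteen.

1. Take the pool with the fewest larvae, capture a total RNA library from it, and sequence it shallowly. Save enough RNA for a second library.
2. Align to the mosquito and worm genomes together. Retain multimapping reads, because rRNA loci are repeated and a unique-read filter would conceal the waste.
3. Work out the share of all reads that map to the worm, and the share of those that are coding. Leave genes overlapping rRNA out of the coding count.
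4. Calculate required reads as desired coding counts / (worm-mapped fraction × coding fraction). If you wanted 3 million counts and the fractions were 0.2 and 0.25, that pool would need 60 million reads.
5. If the experiment fits your flow cell at that depth, total RNA will do. If rRNA makes it too large, prepare a selected aliquot. Start poly(A) selection with 1,000 ng of RNA, and hybridize 200 ng of library at 65 °C for 24 hours.
6. Measure both fractions again, and adopt selection for every pool if it gives more coding reads at equal depth. Should both preparations do badly, look at larval abundance, the baits and the annotation before continuing.
7. Divide the run according to each library's read requirement. Afterward, subsample the reads, and top up any library whose number of detected genes is still climbing.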